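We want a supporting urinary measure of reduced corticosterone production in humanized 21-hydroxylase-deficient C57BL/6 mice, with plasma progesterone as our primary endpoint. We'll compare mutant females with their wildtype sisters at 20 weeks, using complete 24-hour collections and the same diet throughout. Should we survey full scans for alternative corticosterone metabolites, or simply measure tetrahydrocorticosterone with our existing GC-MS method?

The daily corticosterone rhythm is the familiar worry, but your collections span the whole cycle. I would also pause over any metabolite familiar from human work, since it is useful only if the new animal excretes measurable amounts that follow the defect.

In this line, that assumption can break down. Human reasoning overlooks the urinary marker common to both sexes, a tetrahydroprogesterone with three more hydroxyls. Tetrahydrocorticosterone, meanwhile, is undetectable even in normal males, leaving no room to see a decrease.

Your comparison, though, is between females, of the age and background in which tetrahydrocorticosterone is measurable and is lower in mutants. You also want it only as support, which is the role it suits. Use the existing method, compare daily excretion between genotypes, and present the result beside plasma progesterone.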